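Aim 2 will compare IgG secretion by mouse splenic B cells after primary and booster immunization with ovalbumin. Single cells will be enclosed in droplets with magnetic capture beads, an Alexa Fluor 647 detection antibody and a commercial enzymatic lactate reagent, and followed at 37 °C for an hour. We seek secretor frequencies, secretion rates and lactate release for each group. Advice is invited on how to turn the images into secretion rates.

Reviewer's comment: Any conversion will assume that the probe survives the hour, although it is shut in with a living cell and a second assay's active ingredients. Cells and reagents can do together what neither does separately. When only some cells spoil their own readout, those left to be measured are a selected group.

That applies to this design. In the presence of the lactate reagent, a sizeable subset of B cells extinguishes Alexa Fluor 647, apparently through oxidation. The subset varies with immunization and timing, so the two groups could lose different cells, and a difference in selection could be reported as an effect of boosting. The remainder will underrepresent high lactate release and may overstate IgG secretion.

The applicants should score dye loss before computing any rate. Each group needs a parallel encapsulation without lactate reagent, with both runs imaged at ten-minute intervals. From whole-droplet intensity, calculate loss as 100 × (first reading − lowest later reading) / first reading. Set the cutoff at the median plus three standard deviations of occupied, reagent-free droplets. Cells above it have unmeasurable IgG, never zero, and their share should be reported by group. Convert bead-to-droplet ratios only for the rest, and compare these with the reagent-free run, which should supply the population IgG comparison if fading is common.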